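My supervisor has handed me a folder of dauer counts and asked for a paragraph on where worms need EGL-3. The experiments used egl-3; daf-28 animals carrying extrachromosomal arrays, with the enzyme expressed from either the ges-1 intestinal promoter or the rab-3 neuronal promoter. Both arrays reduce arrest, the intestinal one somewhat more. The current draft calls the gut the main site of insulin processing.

I must first knock out native egl-3 in each tissue separately, keeping the daf-28 background, and see which loss produces dauers. Our arrays cannot establish that requirement. Gut-made convertase may reach neuronal precursors after secretion, and could rival neuronal rescue without normally being needed.

I should not assume that either, since evidence is sparse and other labs see intestinal rescue fail for other traits. To check, I will try muscle, which ordinarily lacks EGL-3, against array-negative siblings. Until then, my paragraph will say only that expression in either tissue reduces arrest.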